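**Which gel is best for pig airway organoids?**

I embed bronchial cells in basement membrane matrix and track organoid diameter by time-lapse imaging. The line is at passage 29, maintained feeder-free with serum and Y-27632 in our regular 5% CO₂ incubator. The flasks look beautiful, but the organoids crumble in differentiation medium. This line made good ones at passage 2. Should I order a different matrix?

**Best answer:** Suspect the oxygen your flasks have been getting first. After that many passages in atmospheric oxygen, these cells still look healthy, but their organoids almost invariably disintegrate. Moving the gels into low oxygen comes too late. Start a new isolate, propagate it at 2% O₂ with 10 µM Y-27632, then differentiate the organoids at ambient oxygen with the inhibitor left in. This has had little replication, so keep a sister flask in your regular incubator and compare organoid survival and size around passage 30, using one gel lot.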